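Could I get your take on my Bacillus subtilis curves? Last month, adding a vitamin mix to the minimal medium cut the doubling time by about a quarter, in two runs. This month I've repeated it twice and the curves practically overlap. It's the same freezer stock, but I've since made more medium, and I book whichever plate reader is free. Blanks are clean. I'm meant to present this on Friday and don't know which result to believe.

I wouldn't discard either result. My best bet is that the vitamins helped under last month's conditions and something has since changed, most likely the medium. Common B. subtilis lab strains don't need added vitamins, so any benefit may depend on the batch.

First, compare the actual doubling times across all four runs. If the controls have sped up, the new medium or carryover from a rich starter may be supplying what was limiting. Check for casamino acids or yeast extract, and wash the inoculum. If the supplemented cultures have slowed, suspect an aged or light-exposed vitamin mix and make it fresh. If both have slowed, something else is probably limiting, so check iron, manganese and tryptophan if your strain needs it, as 168 does.

The readers are the next suspect, because B. subtilis is sensitive to aeration, and poor shaking can hide a difference. See whether the booking records split the results by instrument. Check the run temperatures too, since a vitamin that cells can make may help in cooler conditions yet do nothing at their optimum. Evidence for this is mixed and it may not apply to B. subtilis, so if last month's runs were cooler, test it by repeating at that temperature. Also refit every curve over the same blank-subtracted early exponential range, and check that last month's layout didn't put one treatment in the edge wells.

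Before Friday, run one plate with old and new medium, each with no vitamins, the existing mix and fresh mix. Use washed cells from a minimal medium preculture, starting at OD600 about 0.02 in 150 µL at last month's temperature (37°C if unknown) with continuous shaking. Scatter at least four replicates across the inner wells, and run a duplicate plate on the other reader if possible. An effect that follows the medium, mix or reader identifies the cause. If the old medium is gone, make a fresh batch from last month's notes.

On Friday, show all four runs, labelled by batch, reader and temperature, with each run as one replicate. If it's still unresolved, say that vitamins shortened doubling time by about 25% in two runs and had no effect in two later ones, and that you're testing which change explains it.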